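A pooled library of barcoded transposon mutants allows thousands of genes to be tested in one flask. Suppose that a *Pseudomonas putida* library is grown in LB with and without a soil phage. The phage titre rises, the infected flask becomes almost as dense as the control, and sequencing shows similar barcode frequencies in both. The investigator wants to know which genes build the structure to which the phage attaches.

Receptor mutants become enriched only when their neighbours die. If the medium leaves ordinary cells with little exposed receptor, those cells survive and dominate the reads. Deeper sequencing cannot supply the missing selection.

First find conditions in which the phage clears the parent. Start at 10⁵ CFU/mL, with and without one phage per cell, and follow optical density for 24 hours at the host's growth temperature. Compare LB with alternatives such as MOPS minimal medium containing 20 mM acetate, calcium and iron. Divide each infected curve's area by its control's, and choose a medium giving a low ratio and visible clearing.

Use that medium for the library preculture, the challenge and all validation. Keep the growth phase constant too, since overnight cells may display a receptor that exponential cells largely lack. Confirm that individual hits adsorb poorly and that complementation restores adsorption and plaquing.

Evidence for this medium effect is narrow, and results differ between laboratories. Let the parent's curves decide before you spend another library aliquot.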